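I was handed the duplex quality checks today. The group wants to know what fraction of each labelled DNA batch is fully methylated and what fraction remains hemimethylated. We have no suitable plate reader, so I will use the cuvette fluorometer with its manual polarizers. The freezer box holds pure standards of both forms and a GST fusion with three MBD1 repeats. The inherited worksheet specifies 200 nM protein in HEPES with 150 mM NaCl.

I doubt that recipe will tell my standards apart. At 150 mM NaCl, this fusion has essentially no methylation preference, probably because its repeats cling electrostatically to any DNA. Using a cuvette changes none of that. I need more salt, and then more protein to offset the weaker binding.

My first cuvettes will contain 400 mM NaCl, 1.5 µM fusion and 20 nM duplex in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT.

Since labs have had mixed results, I will check by titrating both standards to several micromolar protein at 150, 300 and 400 mM NaCl. I want a large ratio between the fitted dissociation constants, with the fully methylated standard still nearing saturation. My working protein concentration will be √(Kweak × Ktight).

Next I will measure the instrument's G factor and read 0–100% standard mixtures after 15 minutes. If the response is linear, I can read the batches off it. Competitor DNA is untested as a substitute for salt, so I will not rely on it.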